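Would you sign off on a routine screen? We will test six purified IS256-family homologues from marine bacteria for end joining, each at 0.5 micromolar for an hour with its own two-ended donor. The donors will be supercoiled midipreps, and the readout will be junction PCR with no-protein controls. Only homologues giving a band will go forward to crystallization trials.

I would change one thing. You are keeping or rejecting enzymes on one step, with one form of substrate. Since preferences for DNA form can reverse between steps, such a screen may sort proteins by their tolerance of that form. Here, any homologue that joins ends poorly on supercoiled DNA would be dropped, however good a protein it is.

Their relative ISCth4 would probably fail your screen. It integrates faster into supercoiled targets, yet its Figure-eight junctions appear only with linearized donor. The reason is unproven, and whether your six share the trait needs testing.

Linearize each donor once in the backbone before adding enzyme, preserving ends and flanks. Make these the main reactions, with equal supercoiled donor as a comparison, digested after stopping. Advance any homologue that gives a sequence-confirmed junction on either form.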